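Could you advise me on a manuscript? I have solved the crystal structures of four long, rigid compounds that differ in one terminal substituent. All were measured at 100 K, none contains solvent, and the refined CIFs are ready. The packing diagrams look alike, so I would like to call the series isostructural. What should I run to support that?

A quick comparison could label these crystals isostructural when only part of their packing agrees. XPac can report 3-D similarity from alternate molecules alone, and Mercury's default 15-molecule cluster can fit inside one double layer, missing different stacking.

For each pair, run XPac on corresponding core atoms and check that the 3-D construct contains every molecule. Then run Mercury's Crystal Packing Similarity with 20 to 30 molecules, allowing molecular differences. View the cluster and enlarge it if it stays within a double layer. Write "isostructural" only if neither test leaves molecules unmatched.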